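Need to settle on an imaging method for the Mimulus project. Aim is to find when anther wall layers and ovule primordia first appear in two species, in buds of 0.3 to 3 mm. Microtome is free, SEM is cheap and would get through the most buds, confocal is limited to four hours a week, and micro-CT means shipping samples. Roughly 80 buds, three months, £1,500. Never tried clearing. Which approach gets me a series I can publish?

I'd use serial sections on the microtome. Anther wall layers are internal and need cellular resolution, and the same sections will show ovule primordia. SEM mainly shows surfaces, routine micro-CT is unlikely to resolve young wall layers, and learning clearing on four confocal hours a week could consume your three months.

Photograph and measure each bud fresh, vacuum infiltrate with FAA and fix overnight. Embed in Technovit 7100, cut transversely at 2 to 4 µm and stain with 0.05% toluidine blue. If your microtome can't cut resin, paraffin at 6 to 8 µm is publishable and ribbons easily, though the youngest layers are harder to distinguish. Either should fit your budget. A little eosin during dehydration keeps tiny buds visible for orientation.

Spend two weeks practising on spare buds, then a month sectioning eight size classes per species, three buds each, spaced more closely at the small end. That uses 48, leaving 32 for the next month and two weeks for figures. Put about 24 into the intervals where layers or primordia first appear, and dissect the rest for SEM, which shows ovules emerging on the placenta beautifully.

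Report the bud length range for each event separately by species, since equal lengths may not mean equal stages.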